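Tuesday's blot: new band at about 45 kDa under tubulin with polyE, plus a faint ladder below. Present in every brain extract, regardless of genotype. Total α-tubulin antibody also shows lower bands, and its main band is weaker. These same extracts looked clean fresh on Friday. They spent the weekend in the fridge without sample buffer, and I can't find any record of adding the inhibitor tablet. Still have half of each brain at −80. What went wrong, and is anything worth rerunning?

This is almost certainly proteolysis over the weekend, given the weaker tubulin band and new fragments in every genotype. It's worth rerunning from the frozen halves, but don't quantify Tuesday's blot.

1. Cut a piece from each brain on dry ice, keeping the rest frozen.
2. Homogenise in ice-cold buffer with the inhibitor tablet, 1 mM fresh PMSF and 2 mM EGTA to suppress calpains.
3. Set some aside for a protein assay, immediately heat the rest in sample buffer at 95 °C for 5 minutes, and freeze aliquots.
4. Run one old extract alongside, probing for polyE and α-tubulin. Lower bands in only that lane confirm storage damage.

If the new extracts also show fragments, homogenise directly in hot SDS buffer.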